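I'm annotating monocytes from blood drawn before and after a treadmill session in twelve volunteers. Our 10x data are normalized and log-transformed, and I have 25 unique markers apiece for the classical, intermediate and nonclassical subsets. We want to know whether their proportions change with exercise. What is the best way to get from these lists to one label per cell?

Make Adjusted Neighborhood Scoring your default. The usual `score_genes` compares abundant markers with poorly matched, binned controls, so even unique lists get unequal baselines and similar monocytes can collapse into one subset.

Merge monocytes from every draw and rank genes by average expression. Leave out markers ranked 1 to 50. With a signature's genes removed from the ranking, find for each marker the run of 100 genes averaging nearest its own level. Per cell, subtract that run's mean from the marker, average over the signature, and pick the subset scoring highest.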